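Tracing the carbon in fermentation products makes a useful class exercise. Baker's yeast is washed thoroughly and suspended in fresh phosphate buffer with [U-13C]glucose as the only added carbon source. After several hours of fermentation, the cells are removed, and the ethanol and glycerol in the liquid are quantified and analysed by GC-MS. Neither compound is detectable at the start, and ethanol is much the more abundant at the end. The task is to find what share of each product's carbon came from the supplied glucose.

An isotope enrichment describes the proportion of labelled carbon in everything that was sampled. When a small amount of new product joins a large unlabelled stock, the excess can be lost in the variation of natural 13C. Fatty acids in cells that scavenge serum lipids can behave this way, and their synthesis is then better measured with 14C.

In this exercise, however, the liquid begins with no detectable ethanol or glycerol. Both accumulate while the tracer is present, so the greater abundance of ethanol reflects greater production and cannot conceal its label. The ordinary calculation applies.

Determine the 13C atom fraction of each product, correcting for any derivatising groups. Subtract the value for an unlabelled standard, then divide by the corresponding excess in the supplied glucose. The result is the share of that product's carbon that came from the glucose. Multiply this share by the amount of product carbon if an absolute quantity is wanted. A shortfall from complete labelling points to unlabelled sources within the cells, such as glycogen and trehalose.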